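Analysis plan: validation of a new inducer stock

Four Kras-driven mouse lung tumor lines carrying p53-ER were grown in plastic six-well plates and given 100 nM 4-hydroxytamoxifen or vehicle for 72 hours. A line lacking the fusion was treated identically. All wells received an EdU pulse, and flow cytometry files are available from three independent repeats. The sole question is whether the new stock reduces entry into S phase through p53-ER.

Culture format matters when asking whether p53 kills tumor cells, because lines that merely arrest on plastic can also undergo apoptosis in 3D Matrigel. Reports of this vary between labs, so anyone adding a death endpoint should check both formats.

Our only endpoint is arrest, which monolayers detect adequately. We will therefore analyze the existing files as usual, calculating the EdU-positive fraction of single cells and comparing inducer with vehicle within each line and repeat. The stock passes if labeling consistently falls in the p53-ER lines but not in the fusion-free control.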